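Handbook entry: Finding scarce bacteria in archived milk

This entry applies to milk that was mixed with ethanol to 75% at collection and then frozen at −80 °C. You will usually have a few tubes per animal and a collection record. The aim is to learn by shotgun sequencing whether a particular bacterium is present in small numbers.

Start with host depletion, because total extracts typically give over 95% host reads. Although ethanol might seem to expose bacterial DNA to the nuclease, enough can survive for detection.

1. Pilot split samples with and without depletion, including unspiked milk and milk spiked before preservation. Evidence for ethanol tolerance is limited to one species and kit.
2. Thaw and mix 4 mL, which contains 1 mL of milk.
3. Pellet at 16,000 × g, remove the supernatant thoroughly to limit ethanol carryover, and resuspend in 200 µL of PBS.
4. Complete HostZERO depletion, then bead-beat for 3 minutes at 50 Hz in a precooled mill. Beating first would expose bacterial DNA to digestion.
5. Expect little DNA after purification. Below 2 ng/µL, use a fixed 50 µL for TruSeq Nano libraries.
6. Sequence blanks for each kit, because reagents can contribute Pseudomonadaceae and other families.
7. Classify with Kraken2 and confirm with BLAST, since rare hits may be misassigned.
8. Adopt depletion if target reads per million rise and clearly exceed background.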